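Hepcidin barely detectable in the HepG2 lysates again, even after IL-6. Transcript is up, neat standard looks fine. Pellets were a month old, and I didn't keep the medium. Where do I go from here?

My best bet is that the hepcidin went out with the medium. HepG2 cells secrete it quickly, so induced transcript with little in the lysate makes sense. Pellet age matters much less, assuming storage at −80°C.

I'd repeat with and without IL-6, around 20 ng/mL for 24 hours, in a small volume of serum-free medium. Clear the medium, freeze aliquots in low-binding tubes and keep matched fresh pellets.

The neat standard says nothing about recovery, so also spike medium and lysate before and after preparation, adding the early spike before the clearing spin:

- If both spikes recover and the medium shows induction, secretion explains it, so measure medium from now on, normalized to cell protein.
- If only the early spike is low, you're probably losing peptide to surfaces or proteases, and need fewer transfers and cold handling with inhibitors. Being amphipathic, hepcidin might also stick to proteins or lipids that spin out after lysis, so re-extract the debris if the loss persists.
- If both are low, the matrix is interfering, so dilute or clean up on C18.

Any leftover lysate will do for the matrix check today. If the medium is also blank despite good recovery, concentrate a few milliliters by solid-phase extraction and try adding BMP6 as a stronger positive control. Also check which form your assay detects, since one specific for hepcidin-25 would miss intracellular prohepcidin.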